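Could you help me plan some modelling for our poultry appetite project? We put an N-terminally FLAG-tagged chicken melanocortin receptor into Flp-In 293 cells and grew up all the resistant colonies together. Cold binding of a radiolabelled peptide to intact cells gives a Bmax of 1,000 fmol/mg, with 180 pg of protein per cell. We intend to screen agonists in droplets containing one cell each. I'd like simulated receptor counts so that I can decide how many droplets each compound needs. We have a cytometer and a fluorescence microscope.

Your droplet requirement depends heavily on how many cells carry receptor, so establish that first. Integration at one site followed by selection does not ensure even expression. With some receptors the pool runs from undetectable to very bright, and a uniform model would leave you with too few informative droplets. There is too little evidence to predict whether yours is one of them.

1. Fix the mean. M = 0.602 × 1,000 × 180, or about 108,000 receptors per cell.

2. Measure the shape. Stain chilled live cells with anti-FLAG and run them on the cytometer, setting the threshold with parental cells. If you use the microscope, identify cells by their nuclei so that unstained ones are counted.

3. Stain a permeabilised sample too. Cells with dim surfaces may hold receptor internally. Use the surface data for this model, since that is the compartment your peptide reaches.

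4. Generate counts by resampling background-corrected intensities scaled to average M. Alternatively, set the negative fraction f near zero receptors and give expressers a mean m = M/(1 − f). If they look lognormal with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The whole pool's coefficient of variation is √[(c² + f)/(1 − f)].

5. While awaiting staining, keep M constant and cross f = 0, 0.25 and 0.5 with c from 0.35 to 1.5 as stress tests. Also try a small receptor count in the negatives, which may still signal. If the droplet requirement shifts, wait for the measurement.

6. Verify that the simulation recovers M, the negative fraction and the bright tail. If possible, co-stain FLAG and a readout such as phospho-CREB, comparing positive and negative cells within each well.

7. If the screen needs more uniform cells, try sorting the brightest tenth, then repeat both binding and staining. Adding a signal peptide may raise expression without evening it out.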